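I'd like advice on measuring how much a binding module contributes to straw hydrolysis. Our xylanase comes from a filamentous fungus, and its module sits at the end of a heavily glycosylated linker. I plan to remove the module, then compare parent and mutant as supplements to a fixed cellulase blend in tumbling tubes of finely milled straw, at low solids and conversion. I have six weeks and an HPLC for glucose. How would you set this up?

Spend the first weeks making three proteins in one host: the parent, your mutant, and the catalytic core with no linker. Your mutant may need around four times the core's dose to double glucose release, most likely because its linker catches on the straw unproductively. Used alone, it would then flatter the module. Laboratories disagree about this effect, and the core lets you check for it in your tubes.

Next, measure melting points and choose a hydrolysis temperature comfortably below all three. Titrate each protein into the blend in replicate, from zero to about 60 nmol per gram of glucan, and measure glucose at 24 hours. Do this on straw, as purified xylan hides the difference.

For several shared yields, interpolate the required dose D and its uncertainty. D(core)/D(parent) is the net gain from module and linker together, and you should expect it to exceed one. D(mutant)/D(core) is the linker's apparent cost.

If mutant and core are indistinguishable, continue with either. If they separate, publish both ratios.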